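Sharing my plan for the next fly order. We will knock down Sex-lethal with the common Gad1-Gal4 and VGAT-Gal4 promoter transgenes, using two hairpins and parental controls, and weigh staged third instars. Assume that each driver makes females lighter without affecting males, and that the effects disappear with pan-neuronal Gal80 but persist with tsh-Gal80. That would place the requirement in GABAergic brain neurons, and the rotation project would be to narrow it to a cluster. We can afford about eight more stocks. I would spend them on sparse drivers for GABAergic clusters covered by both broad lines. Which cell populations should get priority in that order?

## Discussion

Two hairpins make an off-target effect unlikely, and parental controls, staging and unaffected males argue against background or general sickness. Suppression by pan-neuronal Gal80 points to neurons, while persistence with tsh-Gal80 points away from most of the nerve cord. So I am fairly comfortable with brain neurons.

The step to GABAergic is weaker, because neither Gal80 tests transmitter identity. That rests entirely on the drivers, and these are promoter fragments, which need not reproduce endogenous Gad1 or VGAT expression. Their agreement helps, but two broad patterns can share non-GABAergic cells, and a handful of neurosecretory cells would be enough to change body weight. If those are responsible, eight sparse GABAergic lines could all come back negative.

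Which cells could plausibly make only females lighter? The insulin-producing cells of the pars intercerebralis are obvious candidates, since insulin signalling contributes to the sex difference in size. Other peptidergic neurons that regulate them or the ring gland also fit. All could pass both of your Gal80 tests. I can't say that your two lines share any particular one of these populations, but I think the risk of a non-GABAergic source is substantial enough to change the order.

I would give priority to peptidergic and neurosecretory brain populations, without requiring that they be GABAergic. Start with Ilp2-Gal4 and a broad peptidergic line such as c929, and add a Gad1 knock-in Gal4 and a knock-in based Gal80 to test the GABA assignment directly. If the original drivers still make females lighter with true Gad1 cells protected, spend the remaining four stocks on their shared GABA-negative populations. Buy sparse GABAergic lines only if that protection removes the effect or the knock-in driver reproduces it.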